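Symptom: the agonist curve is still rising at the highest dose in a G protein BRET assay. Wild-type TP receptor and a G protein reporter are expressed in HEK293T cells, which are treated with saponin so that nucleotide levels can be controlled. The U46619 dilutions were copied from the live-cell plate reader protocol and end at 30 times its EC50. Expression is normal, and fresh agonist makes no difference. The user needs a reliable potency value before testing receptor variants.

Extend the series to 1,000 times the intact-cell EC50, and allow for a roughly 30-fold loss of potency. Prostanoid receptors often lose affinity when cells are opened. This affects even unamplified conformation sensors, and matching buffers does not prevent it. Your present top dose may be only half-maximal.

1. Titrate GTP, starting near 1 µM. Subtract the GTP-only response and check that apyrase abolishes signalling. Very low GTP may hide an affinity loss by stabilizing receptor–G protein complexes.
2. If material allows, apply a concentration A equal to ten times the intact EC50, then saturate the same sample. Divide the first response by the saturated response to obtain f. For a Hill slope of one, EC50 = A(1 − f)/f. A value of 0.91 means no shift, 0.50 means tenfold and 0.25 means 30-fold.
3. Prepare eight half-log points from 0.3 to 1,000 times the intact EC50, as solubility allows, and recentre if the pilot calls for it. This span reaches 97% of maximum after a 30-fold shift and still brackets an unchanged EC50.
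4. Include intact cells, and establish saturation in each preparation before normalizing.
5. Examine raw baselines and amplitudes. A flat trace could reflect an already active receptor, which more agonist may not rescue.
6. To test whether affinity changed, compare antagonist Schild plots between preparations, or fit exponential washout rates using a receptor sensor. Report the preparation with every value.

The mechanism is unknown. Support comes from one laboratory's HEK293-derived cells, and results elsewhere are mixed, so let your own paired curves establish the shift. Do not apply the factor to GPCRs generally.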